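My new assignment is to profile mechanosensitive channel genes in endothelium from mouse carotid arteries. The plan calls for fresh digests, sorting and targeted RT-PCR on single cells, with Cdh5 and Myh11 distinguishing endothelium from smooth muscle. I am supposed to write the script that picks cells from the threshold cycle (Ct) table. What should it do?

I shouldn't hard-code "Myh11 detected, discard" yet. Endothelium fresh from mouse aorta gives weak Myh11 population-wide in this assay. Whether that extends to the carotid is an open question, but if so, my script would delete all my endothelium.

I will ask for smooth muscle from the same digest and intron-spanning primers. After keeping visually confirmed singles with Gapdh and Hprt and without leukocyte Ptprc, the script will plot Myh11 for Cdh5-positive cells against the muscle.

Mostly negative candidates mean I use strict exclusion. Cells overlapping the muscle get an ambiguity flag. If most are weak and clearly separate, I will first try cutting midway between the median Ct values, assuming that point is in the gap. Higher Ct or undetected Myh11 passes, while strong expression of both lineages fails. I will report any conclusions that shift when the cut moves one or two cycles.

Lgr6, an aortic muscle marker, is lower in some vessels, so I will pick confirming genes that my carotid muscle expresses. If those are low or absent and endothelial Gpr116 and Eltd1 are present, I proceed. Otherwise, I set the population aside.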